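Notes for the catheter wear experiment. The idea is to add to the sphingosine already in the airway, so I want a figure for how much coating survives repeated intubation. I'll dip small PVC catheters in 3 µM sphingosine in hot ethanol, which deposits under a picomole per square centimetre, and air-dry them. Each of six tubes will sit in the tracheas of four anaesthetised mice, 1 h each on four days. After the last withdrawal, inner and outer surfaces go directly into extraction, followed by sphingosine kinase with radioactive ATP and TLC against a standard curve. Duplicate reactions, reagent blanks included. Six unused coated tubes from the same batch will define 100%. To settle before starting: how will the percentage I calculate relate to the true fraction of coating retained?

I'm starting from what a retention measurement assumes. Extracting a used device and dividing by an unused one works when the coating is foreign to the body, or so abundant that the body's contribution is negligible. The kinase assay, meanwhile, is designed to measure natural sphingosine in biological extracts, and cannot tell where a molecule came from. Here the coating is identical to an airway lipid, so everything depends on the amounts.

A mouse catheter has roughly a square centimetre of surface, so I'm starting with less than about a picomole. After four intubations it will carry mucus and shed epithelial cells, inside and out, all going straight into extraction. As a rough estimate, just one microlitre of material containing 1 µM sphingosine supplies a picomole. I don't know the exact pickup, but even a few tenths of a picomole would shift the result by tens of percentage points. TLC won't separate identical molecules, and neither reagent blanks nor unused tubes include this contribution.

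I also wonder about the opposite error, since mucus could reduce extraction or kinase efficiency, and the starting amount is near the assay's practical limit. Those could add noise or some loss, but I wouldn't expect them to cancel the pickup reliably. Rinsing isn't a clean solution either, because it could remove coating while leaving adsorbed airway lipid.

The calculated percentage will therefore most likely overestimate retention, possibly exceeding 100% even if most of the coating has gone. It represents surviving coating plus acquired sphingosine, divided by the starting coating. I'd coat with deuterated sphingosine and measure that species by LC-MS/MS, using a different internal standard and first confirming sensitivity well below the starting load. Ethanol-dipped tubes put through the same intubations would show the size of the background, although subtracting it is unlikely to be precise at this loading.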